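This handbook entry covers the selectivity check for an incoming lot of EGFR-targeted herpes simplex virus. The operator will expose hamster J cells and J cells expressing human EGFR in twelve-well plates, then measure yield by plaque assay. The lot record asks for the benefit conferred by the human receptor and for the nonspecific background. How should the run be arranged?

1. Assign both lines to no antibody, cetuximab and isotype control, with replicates. Parental cells alone cannot define nonspecific background. They yield roughly 1% as much as engineered cells, probably through hamster EGFR, and cetuximab cuts this to background.

2. Apply each antibody at 83 µg/mL for 1 hour before exposure, during the 1.5-hour exposure, and for 24 hours afterward. Equal treatment lets the isotype reveal general antibody effects. When adapting this entry, prefer the free targeting antibody, since another blocker could miss the host receptor.

3. Stain spare parental cells for EGFR. Staining supports a host-receptor explanation, although certain identification requires knockdown or knockout.

4. Interpret the parental wells before labeling anything. A drop with cetuximab alone shows a specific endogenous target. A drop with both antibodies suggests a nonspecific antibody effect. An unchanged signal qualifies as background only if the blocker works in the engineered line and is either the free targeting antibody or known to block the host receptor.

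5. Verify complete blocking before using blocked engineered wells as a numerical background. Inhibition should plateau with increasing blocker, and the remainder should approach the signal of a control agent bearing an irrelevant antibody. A partial block could cause more error than the parental residual.

6. If blocking is complete and specific, first try unblocked minus blocked yield within each line. Call this blockable yield, because yield need not be proportional to delivery.

7. Divide untreated engineered yield by untreated parental yield. Parental cells are the correct baseline for the benefit of adding human EGFR.

8. Enter that ratio and the verified background separately. Record parental yield lost only with cetuximab as specific, probably through hamster EGFR.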